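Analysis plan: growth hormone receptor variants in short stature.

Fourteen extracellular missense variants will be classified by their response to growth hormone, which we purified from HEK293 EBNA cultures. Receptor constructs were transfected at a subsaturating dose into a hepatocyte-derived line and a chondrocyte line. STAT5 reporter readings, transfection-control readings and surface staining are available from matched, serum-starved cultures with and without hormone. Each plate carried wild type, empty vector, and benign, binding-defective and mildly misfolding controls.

The usual analysis scores each variant against wild type and accepts comparable activity as normal. Its weakness appears when the receptor is tested only in a protein-production line, which can conceal a defect, perhaps by assisting folding. Here, HEK293 EBNA cells supplied only the hormone. The receptors were made and tested in two unrelated non-production lines relevant to growth, so we will use the usual analysis without additional hosts.

Reporter values will be divided by their transfection controls. Stimulated activity will then be calculated within each line as (variant − empty vector)/(wild type − empty vector), with basal readings and surface staining reported alongside it.

Each line's benign and pathogenic controls will define its cutoffs. As routine quality control, the misfolding control must score as impaired for that line to support normal calls.

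Two passes will give a classification of functionally normal, and two failures a classification of damaging. Remaining variants will be listed as host-dependent or indeterminate, and discordant ones will be examined for differences in glycan maturation and surface-to-total receptor ratio.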